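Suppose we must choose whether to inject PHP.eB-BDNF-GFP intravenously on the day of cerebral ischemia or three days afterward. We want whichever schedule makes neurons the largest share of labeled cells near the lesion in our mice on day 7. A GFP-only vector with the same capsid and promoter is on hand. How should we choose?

Most people would screen both days with GFP alone. But neuronal share is green neurons divided by all green cells, so it falls as vessel labeling rises, and vessel labeling depends on cargo. A week after stroke and immediate dosing, endothelium is about half of GFP-only labeling and about 1% of NeuroD1-GFP labeling, conceivably through better crossing or fainter fluorescence. BDNF could shift the denominator too. We will therefore test both vectors intravenously at the treatment dose, in about three ischemic mice each per injection day, stain for NeuN, CD31 and BDNF, and pick the day that works best for BDNF-GFP.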